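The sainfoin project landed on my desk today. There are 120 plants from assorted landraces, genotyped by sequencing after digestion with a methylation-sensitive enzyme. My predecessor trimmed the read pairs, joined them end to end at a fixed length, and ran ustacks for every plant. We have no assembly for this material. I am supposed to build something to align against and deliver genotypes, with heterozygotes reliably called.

The merge across plants is my biggest decision. Continuing into cstacks could cost me most of the shared tags, above all the deep ones, and no error message would tell me. A second pass through ustacks avoids that step and needs less computing.

First, I'll extract every consensus and name it by plant and locus number.

Second, I'll put them all in one artificial FASTQ, giving every base the same high quality.

Third, I'll run ustacks on that file with `-m 1`. These records are already assembled loci, so demanding several identical copies makes no sense. For variable landraces I'll begin at `-M 2 -N 4`, whereas uniform inbreeders would get `-M 1`.

Fourth, I'll count plants in each cluster, each plant only once, and require 60.

Fifth, I'll blastn the survivors against one another and keep a single tag from each group that is at least 98% identical. I mustn't skip this. If both alleles remain, reads sort onto their own copy and neither copy shows a variant. At a permissive presence threshold, that could hide half my SNPs.

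Sixth, I'll align each plant's trimmed reads with Bowtie 2 and call SNPs with GATK, requiring around eight reads to trust a genotype. Because the pairs were joined, I'll discard SNPs flanking the junction, where indels produce artifacts.

The evidence behind this is narrow and predates current software, so I'll build a cstacks catalogue with comparable settings too. Mine should contain almost all its shared tags, though it may add few. On subsampled reads, my tag count should rise to a plateau. If loosening the presence filter lowers the SNP count, I'll look for leftover allelic duplicates. I'll also try neighbouring mismatch and identity values, tightening them if excess heterozygosity or conflicting genotypes within tags point to merged paralogs or homoeologs. Our enzyme favours low-copy DNA, but another library type would need a repeat screen.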